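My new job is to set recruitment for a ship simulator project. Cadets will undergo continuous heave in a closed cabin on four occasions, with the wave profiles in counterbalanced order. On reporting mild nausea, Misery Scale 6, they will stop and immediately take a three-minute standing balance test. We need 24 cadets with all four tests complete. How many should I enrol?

Most people would ask about practice effects, but counterbalancing spreads those across the profiles. I'm more interested in the measurement squeezed between a warning grade and an incapacitating one. A scale can tell me which comes first while telling me nothing about the interval, which may be too short to use.

A retching cadet can't do a balance test, so enrolling 24 could leave me short, with only the slower escalators represented. In fore-aft motion, mild nausea offers no assured breathing space: across repeated sessions, around a quarter of people retch or vomit within half a minute. That is unexplained, and heave may differ.

I'll therefore pilot our profiles, logging symptoms through the balance test and tallying cases by cadet and by session. That should indicate whether the concern carries over. Meanwhile, 24 divided by 0.75 gives a provisional 32 recruits, before allowing for dropouts or cadets who never reach 6. The risk could be as high as half, so I'll seek approval for at least 48. Consent and cabin cleaning will both assume that some cadets vomit.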